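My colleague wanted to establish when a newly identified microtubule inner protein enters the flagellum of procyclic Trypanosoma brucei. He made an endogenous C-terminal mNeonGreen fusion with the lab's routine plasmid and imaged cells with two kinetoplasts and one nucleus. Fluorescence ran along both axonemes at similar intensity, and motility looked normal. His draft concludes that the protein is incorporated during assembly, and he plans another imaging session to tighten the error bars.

He should build an N-terminal mNeonGreen line that keeps the native 3′ untranslated region (UTR) before collecting more images. Routine C-terminal tagging can abolish a late protein's bias towards the old flagellum even though the fusion still reaches the axoneme. Loss of UTR regulation and interference with protein contacts are both plausible causes. The effect has been described only qualitatively, for two components of the intramicrotubule bridges called ponticuli, but his controls cannot exclude it. Smaller error bars would describe the same fusion, and cells swim normally even without most individual inner proteins.

In both lines, he should measure intensity per unit length above background, divide the new, posterior flagellum's value by the old one's, and plot the result against new flagellum length. Cells with barely detectable labelling are uninformative. Two plots near one would support his conclusion. Old-flagellum enrichment in the N-terminal line alone would suggest late addition, which he should verify in wild-type cells by antibody staining or electron microscopy.

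Meanwhile, the draft should read: "The fusion can enter growing axonemes, but the native protein may be added later."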